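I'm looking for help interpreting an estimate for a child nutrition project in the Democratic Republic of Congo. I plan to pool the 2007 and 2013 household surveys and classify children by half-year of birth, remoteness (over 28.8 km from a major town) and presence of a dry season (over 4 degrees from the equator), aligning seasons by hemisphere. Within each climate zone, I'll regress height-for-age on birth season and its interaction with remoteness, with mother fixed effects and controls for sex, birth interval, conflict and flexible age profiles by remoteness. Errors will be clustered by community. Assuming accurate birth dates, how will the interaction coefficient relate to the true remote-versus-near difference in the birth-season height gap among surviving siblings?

The main threat is that birth season is tied to age at measurement, while height-for-age falls steeply in early life. If remote children falter faster, a common age curve could turn that difference into a false interaction. Flexible age profiles by remoteness address this directly, and leftover curvature should be small provided they follow the first two years closely.

Families might also differ in when they have children, but mother fixed effects remove stable family and location differences. Remaining bias would require changes within families that track birth season differently in remote and near areas, beyond birth interval and conflict. Nothing given suggests a large effect of that kind. Selective mortality could separate the estimate from the effect among all births, but the stated target is surviving siblings.

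The interaction coefficient should therefore approximately equal the true remote-versus-near difference in the birth-season gap within each climate zone, with no particular reason to expect inflation or attenuation. With near households as the reference, a negative value means the indicated season is more unfavourable in remote areas. The information comes chiefly from mothers with measured children born in different half-years, so the intervals may be fairly wide.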